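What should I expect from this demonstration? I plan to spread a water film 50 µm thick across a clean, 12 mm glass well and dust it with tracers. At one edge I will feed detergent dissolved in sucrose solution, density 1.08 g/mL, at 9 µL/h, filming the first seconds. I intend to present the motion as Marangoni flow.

Your surfactant arrives in a heavy liquid, and a carrier can produce motion that gets ascribed to its contents. With molar acid and base feeding a millimetre-deep well, vortices can appear without any surfactant, possibly through buoyancy.

Buoyancy needs depth, however, because its speed scales with thickness cubed. Your film is twenty times thinner, making it 8,000 times slower, well below 1 µm/s. Pumping gives about 4 µm/s, and your carrier has no neutralisation reaction to supply heat. Even a tension difference of 0.1 mN/m gives roughly 100 µm/s.

Expect the tracers to rush away from the inlet as the detergent spreads, and go ahead and present that as Marangoni flow.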